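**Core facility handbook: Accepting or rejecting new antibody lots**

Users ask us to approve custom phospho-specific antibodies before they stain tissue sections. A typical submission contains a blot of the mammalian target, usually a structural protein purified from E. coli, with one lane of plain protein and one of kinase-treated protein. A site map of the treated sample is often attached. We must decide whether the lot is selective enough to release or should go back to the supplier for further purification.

Measure the phosphate on the plain protein before rejecting any lot for binding it. Even structural proteins can acquire phosphoserine, phosphothreonine and phosphotyrosine in E. coli, so a selective antibody may correctly stain the supposed negative lane.

1. **Obtain both samples from one purification**, because starting phosphorylation may vary between batches.
2. **Map them together, searching all three residues.** The treated map alone cannot show when a site was modified. An epitope without peptide coverage remains unknown.
3. **Divide each unsaturated band signal by its protein amount, then subtract plain from treated.** A repeatable gain requiring ATP and active kinase shows recognition of added phosphate.
4. **Interpret phosphatase tests cautiously.** Signal loss supports phosphate recognition, but persistence cannot condemn the lot, since real phosphate may resist removal.
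5. **Defer the decision if the epitope is already modified or unverified.** Retest with matched synthetic phosphorylated and unphosphorylated peptides, whose state is known.

The frequency of this background is poorly documented. When the plain protein gives no signal, apply the usual acceptance controls.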